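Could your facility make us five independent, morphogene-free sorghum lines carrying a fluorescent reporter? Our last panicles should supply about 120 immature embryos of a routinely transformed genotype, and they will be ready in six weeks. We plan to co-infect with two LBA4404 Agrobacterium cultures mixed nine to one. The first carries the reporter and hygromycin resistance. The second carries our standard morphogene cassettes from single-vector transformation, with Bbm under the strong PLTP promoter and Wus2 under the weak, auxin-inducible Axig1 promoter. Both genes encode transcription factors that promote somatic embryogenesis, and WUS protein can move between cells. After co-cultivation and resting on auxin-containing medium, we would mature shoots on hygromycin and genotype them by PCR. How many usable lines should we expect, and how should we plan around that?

Whether we can reach five depends on what the helper culture does for cells that never receive it. Your cassettes were tuned for single-vector transformation, where both morphogenes act inside the cell that becomes the plant. There, a little Wus2 is enough because abundant Bbm works alongside it. Now the cell you want carries only the reporter, and must get its stimulus from a neighbour.

WUS can make that journey, but it is your weakly expressed factor, and it will be diluted as it spreads. Bbm is plentiful, but I know of no good reason to expect it to move. The cells best equipped to form embryos will therefore be those carrying the morphogenes. Hygromycin will remove those with the helper alone, favouring shoots with both T-DNAs, which your PCR would then reject.

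Would the auxin in the medium solve this? It should switch Axig1 on, but induction does not make it a strong promoter. More helper culture would increase co-transformation as well as signalling. The genotype is not my concern, since it transforms routinely, although that record may itself depend on morphogenes. You could segregate unlinked helper insertions away, but that costs a generation and is not assured.

As designed, I would expect roughly zero to two usable lines, mostly from unassisted regeneration. The number is an estimate, but I am fairly confident that five is an unsafe promise. You need just over four percent of embryos to give independent, clean plants, and there are no more panicles.

The six weeks are best spent rebuilding the helper with Wus2 under the strong PLTP promoter you already have, leaving out Bbm. That should give neighbours a much larger dose, and strong Wus2 expression tends to hinder regeneration of the cells carrying it, which also helps you. We would then keep your nine-to-one mixture, selection and PCR, counting one line per starting embryo. With that helper verified before the embryos arrive, five lines is a realistic target, though not a guarantee, and that is the version we should run.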